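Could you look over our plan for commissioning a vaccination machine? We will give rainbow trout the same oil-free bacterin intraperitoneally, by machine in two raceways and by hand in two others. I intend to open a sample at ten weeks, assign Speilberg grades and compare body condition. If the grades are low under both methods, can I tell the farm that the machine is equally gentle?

That would establish only that adhesions were minimal at ten weeks. Speilberg grading ignores pigment below grade 5, whereas trout given plain bacterin commonly have pigment and no adhesions.

Your most useful change is to add two independent ratings, one for pigment and one for adhesions, each running from 0 to 3 (none, single, moderate, extensive). Look closely at the fat below the needle's entry point.

Add uninjected fish and buffer controls for each delivery method, since injection itself can leave pigment. Sample at three weeks too, because early reactions can subside.

None of these ratings captures fluid or microscopic fibrin. Check for swollen bellies before dissection, then log fluid apart from leftover vaccine. Fluid can also flatter body condition. Preserve the injection site with fat, anterior kidney, spleen, liver and heart, and request hematoxylin and eosin plus martius scarlet blue, which shows fibrin in red.

Run Kruskal–Wallis and Dunn's tests on each rating within each date, and report affected/examined counts. Evidence linking vaccines to thrombosis is weak, so read any fibrin against concurrent controls.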